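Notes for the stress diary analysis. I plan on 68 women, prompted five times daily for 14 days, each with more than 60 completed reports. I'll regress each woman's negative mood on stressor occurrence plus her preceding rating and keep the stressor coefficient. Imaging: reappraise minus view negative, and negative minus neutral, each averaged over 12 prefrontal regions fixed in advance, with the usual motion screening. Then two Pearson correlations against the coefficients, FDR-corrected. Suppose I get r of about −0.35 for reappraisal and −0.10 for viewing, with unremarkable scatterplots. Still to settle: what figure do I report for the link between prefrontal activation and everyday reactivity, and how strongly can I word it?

Let's follow one bad moment into the final number. It first has to reach the diary, so brief upsets between prompts get left behind. Adjusting for the preceding rating then removes much of the mood carried over, and sixty-odd reports become one slope. That step discards the slope's precision: a woman reporting five stressors counts as much as one reporting thirty.

Could ignoring that nesting manufacture a correlation? We correlate 68 independent women, so we haven't inflated the sample size. Diary error would have to track prefrontal activation, or a few wild slopes would have to drive the fit. We have no particular reason to expect the first, and the scatterplots argue against the second. The likelier effect is a weakened correlation, and a multilevel model should tell much the same story.

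On the imaging side, subtraction removes shared picture responses, and averaging leaves regional detail behind. That could dilute a local effect, but fixing the regions beforehand prevents us from picking lucky ones.

So we report r = −0.35 for reappraisal, with a 95% interval of roughly −0.54 to −0.12 and an FDR-adjusted p of about 0.007, alongside r = −0.10 for viewing, with an interval of roughly −0.33 to 0.14. We can write, "Women with greater prefrontal recruitment during reappraisal showed moderately smaller increases in negative mood with daily stressors." We keep that as an association, and claim it is specific to reappraisal only if a direct test of the two dependent correlations supports it.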